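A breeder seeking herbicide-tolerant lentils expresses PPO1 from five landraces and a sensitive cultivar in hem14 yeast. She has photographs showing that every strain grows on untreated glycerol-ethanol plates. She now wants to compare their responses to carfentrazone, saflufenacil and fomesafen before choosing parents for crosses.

**Will concentrations near the enzyme IC50 separate the strains?** They probably will not, because suppressing yeast can take several hundred times more.

**How should she select conditions?** She should titrate each herbicide against the sensitive cultivar's strain at pH 3 and 6, seeking almost complete inhibition relative to matched controls. Preferences run in opposite directions, so tentative settings are pH 6 for carfentrazone (100 µM) and pH 3 for saflufenacil (500 µM).

**If everything grows on fomesafen, is everything tolerant?** That does not follow. Despite its potency, fomesafen can miss sensitive yeast regardless of pH.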